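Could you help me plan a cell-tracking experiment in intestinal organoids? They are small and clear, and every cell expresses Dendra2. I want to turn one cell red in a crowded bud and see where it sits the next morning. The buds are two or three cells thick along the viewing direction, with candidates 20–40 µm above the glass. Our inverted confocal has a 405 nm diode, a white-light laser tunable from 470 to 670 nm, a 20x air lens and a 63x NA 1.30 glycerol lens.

Your buds put several expressing cells on the same optical axis. The 405 nm diode would convert them along its cone, and tomorrow you could mistake a marked neighbor for your cell. Use the tunable laser for primed conversion, in which blue light creates a millisecond-lived state that red light converts. With visible red and high NA, this concentrates at the focus without any beam-separating attachment.

1. Take the NA 1.30 lens. This choice matters greatly, because near NA 1.05 the converted zone is about three times as thick.
2. Favor cells nearest the glass. Expect a zone roughly 4 µm thick at 20 µm depth and 8 µm at 50 µm.
3. Select 473 and 635 nm, and measure both at the sample. Aim for 2–4 µW of blue and 1–2 mW of red, about 1:500.
4. Put both lines on together, since the primed state will not last between sequential frames. Use the fastest scan, around 2 µs per pixel, as slower scanning broadens the zone.
5. Focus midway through the cell and scan a 4–5 µm circle inside its outline for several seconds to a minute. Check with 559 nm between bouts.
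6. If your source delivers less red power, allow several minutes. For a faint mark, scan longer or repeat after half an hour. Extra blue only invites bleaching.
7. Collect a z-stack and keep only organoids with one red cell in side view.
8. On spare organoids, find the shortest exposure that you can still detect the next morning. You need the 2–4 hour filling period only when tracing long processes.

These widths come from gels, and support in living tissue is limited to example zebrafish neurons. Verify confinement on your instrument, and check that marked cells stay as healthy as their neighbors.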